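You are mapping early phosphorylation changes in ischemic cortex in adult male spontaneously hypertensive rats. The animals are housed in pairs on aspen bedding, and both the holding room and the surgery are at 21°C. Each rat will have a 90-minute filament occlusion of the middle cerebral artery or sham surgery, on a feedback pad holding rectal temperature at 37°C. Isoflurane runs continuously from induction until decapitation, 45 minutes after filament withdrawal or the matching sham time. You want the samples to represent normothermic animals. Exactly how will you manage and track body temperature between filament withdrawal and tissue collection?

The interval at issue is 45 minutes, and the rat spends all of it under isoflurane. Anaesthesia blunts vasoconstriction and shivering, so an unsupported animal in a 21°C room will lose heat, and phosphorylation responds quickly to cooling. Filament withdrawal therefore gives no reason to stop warming. Pair housing and aspen bedding have no bearing on this period, because the animal never returns to its cage.

The stronger objection is that filament occlusion can compromise the hypothalamus and cause hyperthermia, which a heating pad cannot actively correct. That matters chiefly in animals allowed to wake, with their heat production restored. These rats remain anaesthetised for the entire 135 minutes from occlusion, in a room 16 degrees below the set point. They should need added heat throughout, and the controller will reduce its output if they start to warm. Neither the occlusion nor the strain's stress reactivity justifies cooling equipment or telemetry here.

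Rectal temperature is also an imperfect proxy for cortex, which can cool when its blood supply falls. However, the samples are taken after 45 minutes of reperfusion, which should narrow that difference, and the stated aim is a normothermic animal. A cortical probe would injure the tissue whose signalling is being measured. Shams may need different heater output, but feedback brings both groups to the same temperature over the same anaesthetic duration, so the existing arrangement already handles that.

Leave each rat, occluded or sham, on the feedback pad at 37°C with the rectal probe in place and isoflurane running until the moment of decapitation. Record temperature at filament withdrawal or the matching sham time, every five minutes afterwards, and at collection. I am confident this will keep the animals normothermic without additional measures.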